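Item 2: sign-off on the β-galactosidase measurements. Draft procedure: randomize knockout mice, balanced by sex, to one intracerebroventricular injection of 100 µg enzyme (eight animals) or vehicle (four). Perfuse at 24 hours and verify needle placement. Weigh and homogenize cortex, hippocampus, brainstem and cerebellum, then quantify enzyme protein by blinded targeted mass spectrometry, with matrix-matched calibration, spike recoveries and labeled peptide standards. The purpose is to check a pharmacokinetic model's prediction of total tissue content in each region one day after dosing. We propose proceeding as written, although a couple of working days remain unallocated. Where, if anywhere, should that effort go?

The model predicts total tissue content by region at one day, and targeted mass spectrometry of weighed homogenates at 24 hours measures that quantity. The usual way for a clean enzyme delivery result to mislead is that the protein is present but inactive, or sits outside cells or along the ventricular lining without reaching lysosomes in deeper tissue. Homogenization would hide all of that. It would matter for a claim about correcting storage, but enzyme in any of those tissue locations counts toward total content. Activity assays or microscopy would therefore not change this comparison.

Could the signal come from something other than delivered enzyme? Some knockout alleles leave a partial protein, and brain extracts can contain interfering peptides, but either would appear in the vehicle animals. Perfusion removes enzyme that has drained into the blood, and placement verification catches missed ventricles. Differences in extraction or ion suppression between, say, myelin-rich brainstem and cortex are addressed by the matrix-matched calibration, spike recoveries and labeled standards. Lysosomal processing trims β-galactosidase, but peptide measurement does not require the precursor to remain intact, so normal maturation is no general obstacle to counting the protein.

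That leaves variation between injections, which can be considerable by this route. Eight treated animals should give a useful mean and interval for each region, enough to reveal a substantial failure of the model, although a small discrepancy may remain unresolved. Four vehicle animals are adequate because their job is only to establish background. A single time point cannot validate the clearance curve, but you are testing only the one-day prediction, and further time points would be a new study requiring more mice. Randomization, sex balance and blinding already cover the plausible sources of allocation and analyst bias.

I see no gap between the measurement and its stated purpose that the spare days would close. Sign off the procedure as written and release them for other work.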